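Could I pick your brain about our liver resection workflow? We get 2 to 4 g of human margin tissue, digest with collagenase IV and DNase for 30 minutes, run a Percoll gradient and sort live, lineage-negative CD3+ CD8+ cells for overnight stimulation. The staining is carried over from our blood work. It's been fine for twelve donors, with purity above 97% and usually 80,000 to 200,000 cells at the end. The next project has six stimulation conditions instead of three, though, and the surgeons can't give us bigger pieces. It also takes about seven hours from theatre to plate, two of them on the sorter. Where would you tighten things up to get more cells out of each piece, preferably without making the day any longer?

I'd check the lineage cocktail first. Blood cocktails often include CD56, which a substantial share of liver CD8 T cells express, including many MAIT cells. Most also include CD14, which liver CD8s can acquire from myeloid cells, and these tend to be strong cytokine producers. You could be discarding both while purity stays excellent.

In your existing files, gate live CD3+ CD8+ singlets without the lineage gate and see how many lymphocyte-sized cells it excludes. If CD56 or CD16 is in there, drop it and let CD3 exclude NK cells. Move CD14 to its own channel and let scatter, strict singlets and CD3 exclude monocytes. The CD14+ fraction varies between donors and labs and may be small, so measure yours with Fc block and a fluorescence-minus-one control. This changes the population relative to your first twelve donors, so record CD56 and CD14 separately.

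Then I'd work through these:

- Count CD8s before and after Percoll. If losses are large, pellet hepatocytes at 50 g for 3 minutes, then spin the supernatant's cells through a single 35% Percoll step, keeping the pellet.
- Keep the medium used for mincing and press the remaining tissue through a 70 µm strainer, since both hold lymphocytes.
- If sort efficiency is below about 80%, try magnetic CD8 enrichment (positive selection, since depletion kits can target CD14 and CD56). It takes around 30 minutes and should repay that on the sorter.
- Collect into serum-coated polypropylene tubes containing medium.

You may also have enough already. Six conditions at 10,000 cells each fit your poorest yield, though without replicates. For secreted cytokines, pilot that in 50 to 100 µl in round-bottom wells with a multiplex readout.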